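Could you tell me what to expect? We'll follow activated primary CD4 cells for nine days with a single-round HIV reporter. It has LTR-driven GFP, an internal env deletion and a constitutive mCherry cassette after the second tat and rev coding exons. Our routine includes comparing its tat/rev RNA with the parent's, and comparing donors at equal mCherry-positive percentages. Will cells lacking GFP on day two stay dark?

Adding a marker alters a genome whose parts do several jobs, and such edits can hit unintended targets. Similarly, a mutation adding a sugar to block one antibody site on HIV's envelope also blocks its neighbour.

In reporters, a cassette between the tat/rev coding exons can deplete Tat and Rev, making cells look lastingly latent. Yours lies beyond both exons, the recommended position despite losing Nef. Experience with placement differs among labs, but your routine RNA comparison already checks it. Matching total infection also covers the fall in latency at higher inoculum.

Go ahead as planned, and expect most initially dark, mCherry-positive cells to turn green by about day five.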